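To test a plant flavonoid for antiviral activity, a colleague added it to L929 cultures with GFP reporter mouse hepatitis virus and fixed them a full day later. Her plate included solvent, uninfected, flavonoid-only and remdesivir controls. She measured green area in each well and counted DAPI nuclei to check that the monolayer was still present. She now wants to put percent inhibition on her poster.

Counting nuclei was sensible, but cells can be present, infected and no longer green. In this system, fluorescence peaks at roughly 20–24 hours and fades quickly as cells die. Some syncytia stay on the plate as dark groups of nuclei, passing her monolayer check while escaping her infection measure. If solvent wells have the most, the flavonoid will look less effective than it is.

She should measure those groups directly from DAPI. In CellProfiler, she can relax the nuclear size filter, join neighbouring nuclei with SplitOrMergeObjects, and filter the clusters by area. Good settings will find hand-labelled syncytia, including dark ones, and almost none in similarly crowded uninfected wells. Flavonoid-only wells will reveal any clumping caused by the compound.

The poster should show cell number, GFP area, and syncytium count and area, each per imaged area. For each infection measure, inhibition is 100 × (solvent − treated) / (solvent − uninfected), using that plate's control means. Since the size of the bias is unknown, she should also check what share of syncytia lack GFP in each condition.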